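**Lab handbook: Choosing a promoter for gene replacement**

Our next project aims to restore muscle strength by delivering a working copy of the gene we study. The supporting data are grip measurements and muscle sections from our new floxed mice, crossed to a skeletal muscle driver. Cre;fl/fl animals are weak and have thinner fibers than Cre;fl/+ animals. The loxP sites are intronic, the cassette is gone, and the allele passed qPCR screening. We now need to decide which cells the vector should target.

Test Cre-negative fl/fl mice before ordering a muscle-specific vector.

1. Compare their muscle protein with wild type, because an allele can pass all our existing checks yet make almost none.
2. Measure their strength and fibers alongside both existing groups at matched ages. A body-wide recessive defect would also spare Cre;fl/+ controls, so the weakness could originate in nerves.
3. Choose a muscle promoter if protein and phenotype are normal without Cre. Otherwise, credit muscle deletion only with any additional weakness. If there is none, locate the requirement first through a better allele or tissue-specific rescue.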